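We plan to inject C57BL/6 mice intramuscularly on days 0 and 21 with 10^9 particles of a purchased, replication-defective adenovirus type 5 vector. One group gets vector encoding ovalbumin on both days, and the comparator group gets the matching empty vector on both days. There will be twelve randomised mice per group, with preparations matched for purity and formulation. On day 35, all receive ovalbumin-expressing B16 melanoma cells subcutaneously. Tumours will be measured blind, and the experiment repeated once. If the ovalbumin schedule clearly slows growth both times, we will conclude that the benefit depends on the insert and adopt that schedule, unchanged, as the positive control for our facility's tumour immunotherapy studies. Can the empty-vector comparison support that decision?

The first thing I wonder about is the second injection. By day 21, the mice should have neutralising antibodies against the Ad5 capsid, so the boost may deliver much less ovalbumin than the prime, though findings are mixed on whether earlier Ad5 always weakens the response to the insert. But 10^9 particles is a reasonable priming dose, and adenovirus-induced CD8 responses last well beyond five weeks. A weak boost would matter if you were claiming that two doses beat one. You are testing the whole schedule and adopting it unchanged, so any blunting is already included in the result.

Could the vector itself slow the tumours? Acute inflammation subsides over days, and the challenge comes two weeks after the last dose, in a different tissue. Any lasting effect of the capsid or contaminants should be shared by the comparator, given matched particle numbers, purity and formulation. The preparations could differ somewhat in infectivity, but with equal capsid loads and no replication, that is a poor explanation for clear protection a fortnight later.

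Then there is the fact that only one vector expresses a foreign transgene. To prove ovalbumin-specific recognition, you would want an irrelevant insert or parental B16 cells. Your claim, though, is only that the benefit depends on the insert, and that is exactly what differs between the groups.

What about tumours losing ovalbumin, or simply growing unevenly? Antigen loss would shrink the benefit, so it cannot create a false success. If tumour size varies by around 50% between mice, twelve per group gives a standard error on the difference of roughly 20% of the control mean. A useful positive control should stand well clear of that, and randomisation, blinding and repetition guard against bias and luck.

So yes, the empty-vector comparison supports your decision. Run it as planned, and adopt the schedule if it clearly slows growth both times.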